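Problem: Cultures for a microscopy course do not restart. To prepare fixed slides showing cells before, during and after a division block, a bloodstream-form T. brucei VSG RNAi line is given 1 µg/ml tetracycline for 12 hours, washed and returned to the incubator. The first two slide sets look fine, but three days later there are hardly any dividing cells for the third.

Residual inducer may be sustaining the knockdown, because this dose is several hundred times what arrest needs. Switch to doxycycline and test roughly threefold steps on both sides of 300 pg/ml, using tetracycline-free serum. Adopt the lowest level that repeatedly stops growth as completely as your current induction. Despite its strength, doxycycline this dilute washes out sufficiently for regrowth. Tetracycline at about 2 ng/ml also arrests, but reportedly less predictably. Carryover is only a suspected cause, so check that VSG mRNA returns, and allow about a day before growth resumes.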